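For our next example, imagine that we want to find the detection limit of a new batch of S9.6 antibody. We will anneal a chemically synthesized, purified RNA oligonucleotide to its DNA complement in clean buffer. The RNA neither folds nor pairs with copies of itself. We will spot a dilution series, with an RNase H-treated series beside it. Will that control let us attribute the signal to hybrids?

It will. Remember when this antibody misleads us: it binds double-stranded RNA, and bacterial DNA purified with reduced RNase A can contain enough to give a strong spot. E. coli missing topoisomerases I and III is especially troublesome. With those samples, we digest with RNase III and then ask what RNase H removes.

Now look at what is in our tube. Nothing came from a cell, and the only RNA cannot pair with itself. There is no double-stranded RNA to cross-react, so RNase III would have no job to do.

We therefore proceed as usual. Split the annealed material, treat one half with RNase H and incubate the other in the same buffer without enzyme. Dilute both identically and spot them on one membrane, along with each single strand and a buffer blank. Probe, and confirm that RNase H abolishes the signal. Then take the smallest amount of mock-treated hybrid that reproducibly stands above the blanks as your detection limit.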